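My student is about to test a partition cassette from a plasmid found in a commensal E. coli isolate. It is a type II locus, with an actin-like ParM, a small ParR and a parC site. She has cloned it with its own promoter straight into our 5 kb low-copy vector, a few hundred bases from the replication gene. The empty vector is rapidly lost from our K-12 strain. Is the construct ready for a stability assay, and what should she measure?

Yes, she can use it as built. Proximity to the replication gene is a concern with type IA cassettes, whose ParB can spread for kilobases from parS and silence the backbone. Those warrant lac operators on both sides plus plasmid-borne lacIq. Hers is a type II system, in which ParR forms a local complex at parC, so it should not need LacI roadblocks.

Have her start three independent cultures each of the construct and empty vector under selection, then wash out the antibiotic and passage them without it. A 1,000-fold dilution followed by regrowth to the same density gives about ten generations.

At 0, 20 and 40 generations, she should plate on nonselective agar and replica plate onto selective agar. Retention is the number of resistant colonies divided by the number tested. A qPCR measurement will show whether the insert has altered copy number.

Consistently better retention at comparable copy number supports partition activity. If the curves overlap, she can conclude that the cassette does not detectably stabilize this vector under her conditions.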